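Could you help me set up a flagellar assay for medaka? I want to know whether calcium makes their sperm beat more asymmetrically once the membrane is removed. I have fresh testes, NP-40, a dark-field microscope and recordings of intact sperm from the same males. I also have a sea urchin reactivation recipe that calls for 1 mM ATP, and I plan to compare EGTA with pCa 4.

Most people would get the urchin recipe working in EGTA and then add calcium. That can leave nothing to measure. In zebrafish, extra ATP gives a faster beat in fewer cells, and at pCa 4 even 150–200 µM can abolish movement while some controls keep going. Many species tolerate millimolar ATP, so you need to find the range for medaka yourself.

1. Keep demembranated sperm on ice and use them within an hour.
2. Prepare 50, 100, 150 and 200 µM ATP, plus your 1 mM, each with 50 µM ADP to make frequencies more uniform.
3. Test every level in 0.1 mM EGTA and in 0.1 mM CaCl₂, recording percentage beating and frequency separately.
4. Adopt for both conditions whichever level keeps the most cells beating steadily in calcium, even if they are slow.
5. Trace five or more frames over a cycle from each head-attached cell. The absolute slope of pooled tangent angle against arc length measures asymmetry.

Report percentage beating beside asymmetry, and repeat the series if you change buffers.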